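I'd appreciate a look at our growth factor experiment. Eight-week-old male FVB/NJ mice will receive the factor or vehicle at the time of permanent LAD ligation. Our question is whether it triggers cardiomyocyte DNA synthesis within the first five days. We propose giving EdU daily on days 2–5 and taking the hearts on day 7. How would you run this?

I would use the dates you propose. Early dosing causes trouble when someone wants the peak response to infarction, or wants to conclude that cardiomyocytes never respond. In untreated mice of this kind, labeling peaks around days 12–15, and the first week shows roughly a tenth as much or less. You are asking about the first five days, however, and EdU marks DNA made shortly after it is given. Later injections could not answer your question, whatever the factor does to the eventual peak.

Give both arms 200 µg EdU intraperitoneally at each dose. Pick out cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe, and have someone unaware of treatment count the border and infarct zones separately. Vehicle hearts will have very few positives, so count generously. Labeled interstitial cells will confirm that delivery and staining worked.

Compare factor with vehicle in each zone, and describe any increase as early DNA synthesis, since incorporation alone does not show division. Go ahead with days 2–5 and the day 7 harvest.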